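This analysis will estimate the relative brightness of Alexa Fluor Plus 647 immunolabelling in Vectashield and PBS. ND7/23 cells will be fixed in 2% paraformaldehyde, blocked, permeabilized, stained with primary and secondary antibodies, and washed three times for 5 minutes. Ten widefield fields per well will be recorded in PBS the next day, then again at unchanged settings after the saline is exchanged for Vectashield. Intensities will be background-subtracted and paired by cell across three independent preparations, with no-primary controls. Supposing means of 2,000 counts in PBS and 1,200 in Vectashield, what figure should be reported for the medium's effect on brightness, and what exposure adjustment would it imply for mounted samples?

The camera counts depend on how many fluorophores remain, how brightly each emits and how efficiently that light is collected. If Vectashield had no effect, the paired ratio would be near 1.0 unless something else changed between readings.

One candidate is antibody loss during the exchange. To explain the result, a single liquid replacement would have to remove 40% of the label. Loosely bound antibody has already had three washes and overnight storage in which to leave, and the remainder generally dissociates slowly. A loss of a few percent is plausible, but 40% is not.

Photobleaching also acts in the same direction, because Vectashield is always imaged second. However, one ordinary widefield exposure should remove little of this dye's signal. A PBS-to-PBS exchange would measure both losses together.

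Finally, the medium changes refractive index and background. Refocusing and subtracting background separately in each medium deal with most of the artefact, while the no-primary controls reveal changes in nonspecific signal. Any remaining difference in light collection is part of the medium's practical effect on this microscope. Real dimming is also chemically reasonable, since Vectashield can suppress the fluorescence of far-red cyanine dyes.

The figure to report is a relative brightness of 1,200/2,000 = 0.60, or a 40% reduction in Vectashield, with uncertainty taken from the three preparations. Mounted samples would need about 1.7 times the exposure at the same illumination to match the PBS signal, although the longer exposure will also collect more background.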